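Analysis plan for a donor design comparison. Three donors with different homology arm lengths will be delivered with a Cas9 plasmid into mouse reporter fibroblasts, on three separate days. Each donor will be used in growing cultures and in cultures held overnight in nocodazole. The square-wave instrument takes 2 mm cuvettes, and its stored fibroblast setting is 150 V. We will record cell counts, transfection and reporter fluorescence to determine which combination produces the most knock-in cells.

Fibroblasts arrested with nocodazole can die under a field that cycling cells tolerate well. Using 150 V throughout would therefore confound the effect of arrest on repair with its effect on pulse survival. Field strength is voltage divided by gap, so our stored setting delivers 750 V/cm, enough to kill most arrested cells.

1. Arrest will be fixed at 15 hours in 0.7 µg/ml, since longer treatment lowers survival. Every cuvette will receive equal cell numbers and equal amounts of ethanol-washed plasmid at about 2 µg/µl.
2. The provisional setting for arrested cells will be 125 V, or 625 V/cm, with two 10 ms pulses separated by 10 seconds. We expect most cells to survive this.
3. Before comparing donors, we will pulse arrested cells at 113, 128 and 150 V. Survival will be the next-day live count divided by that of an equally seeded, arrested, unpulsed control. We will adopt the voltage that maximizes live count multiplied by transfected fraction. Growing cultures will remain at 150 V.
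4. Because pretreatment is expected to add little knock-in, a further arm will use untreated cells at 150 V with 70 µg/ml nocodazole in the cuvette. These will be plated without drug and given fresh medium after 15–18 hours. A gain of about fourfold is plausible.
5. Editing will be scored at about day ten. We will report both the edited fraction and edited cells per input cell, comparing donors within each treatment and day.
6. Integration will be verified by PCR and sequencing of both junctions, as neither drug resistance nor lost fluorescence proves it.

These expectations derive from one reporter system, and experience across laboratories is inconsistent. We will therefore judge the cuvette arm against matched DMSO, and accept the lower voltage only if our own calibration supports it.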